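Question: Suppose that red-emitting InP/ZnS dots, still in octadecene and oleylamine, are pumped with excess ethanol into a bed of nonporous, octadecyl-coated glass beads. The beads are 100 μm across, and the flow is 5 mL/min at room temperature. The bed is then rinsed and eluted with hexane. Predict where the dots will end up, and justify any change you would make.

Model answer: The procedure dissolves the liquid carrying the particles while expecting a smooth solid to retain them. If retention comes from that liquid clinging to the solid, particles deprived of it can wash through, even as clumps.

Here ethanol takes up the octadecene that would coat the beads. Many dots will probably leave during loading and rinsing, giving a weak hexane fraction. Poor capture is established for CdSe/ZnS, whose agglomerates don't adhere unaided, but is only an inference for InP/ZnS.

I would load with methanol, which is immiscible with the oil, so that a dot-bearing film can wet the beads. A vial shaken under ultraviolet light should show fluorescent beads rather than loose flocs. If so, I would load, wash with methanol for twice the volume that clears a dye pulse, and use ethanol for only half that clearing volume before eluting.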